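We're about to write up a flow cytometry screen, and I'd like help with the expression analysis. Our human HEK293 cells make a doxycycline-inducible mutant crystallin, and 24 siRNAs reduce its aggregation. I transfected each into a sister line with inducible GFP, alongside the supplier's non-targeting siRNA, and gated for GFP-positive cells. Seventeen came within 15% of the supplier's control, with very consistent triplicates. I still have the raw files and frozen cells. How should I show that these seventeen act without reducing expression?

First find out whether the supplier's siRNA leaves GFP alone. A non-targeting sequence can still silence a host gene that supports expression, and hits that resemble it may then be reducing expression just as much. Consistent triplicates cannot reveal an error that they all share. Evidence on how often this spoils a screen is thin, so measure it in your cells. Steps 2 and 3 matter most.

1. Search both control strands against human transcripts for 19-nucleotide matches, and favor controls with none. Because siRNAs also act through shorter seed matches, a clean search is not proof.

2. Run the supplier's control beside an unrelated control siRNA at the same dose, mock-transfected cells and untreated cells. Give all the same doxycycline, and repeat on independent days.

3. Calculate c, each control's signal divided by the untreated signal, with a confidence interval. Use fluorescence intensity across all live single cells as well as percent positive, since cells can fade considerably without leaving your gate. If everything agrees well within 15%, no correction is needed. If only one control is low, replace it. If both are equally low, suspect the treatment generally and keep dose-matched controls as your baseline.

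4. If your original control is biased, multiply each hit-to-control ratio by c as a provisional fix. A tolerance t admits true losses up to 1 − c(1 − t), so a hypothetical c of 0.8 would stretch your 15% to 32%. Retest retained hits against a validated control in both lines, because an off-target could alter aggregation too.

5. Confirm each gene with non-overlapping siRNAs, and rank by remaining expression change. Titrate doxycycline to learn what drop alone reduces aggregation, and set your tolerance below it.

6. Check that your calls hold against either of two clean controls.

Until then, write only that the seventeen were within 15% of this particular siRNA, whose neutrality has not been tested.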